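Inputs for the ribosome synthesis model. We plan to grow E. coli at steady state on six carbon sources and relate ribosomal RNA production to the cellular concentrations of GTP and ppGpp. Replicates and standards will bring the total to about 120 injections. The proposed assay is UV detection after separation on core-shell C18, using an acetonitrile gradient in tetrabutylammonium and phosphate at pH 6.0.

These cultures are unstarved, so the model needs basal ppGpp, which this ion-pair assay typically cannot detect.

1. Collect about 5 OD600 units for ppGpp alone, because the basal pool is small.
2. Quantify it by isocratic strong anion exchange, which can measure that pool. Use a 4.6 × 150 mm, 5 µm column with 0.36 M NH4H2PO4 at pH 3.4 plus 2.5% acetonitrile (1.5 mL/min, 26 °C, 252 nm).
3. Measure GTP on C18, since the anion-exchange run separates other nucleotides poorly.
4. Inject freshly thawed ppGpp on C18 every tenth run and compare it with the original trace. On one or more core-shell types it splits after 30–50 runs, mimicking wear.
5. Wash routinely with 50 mM EDTA at pH 8.0, if the column is rated for it. This reverses the splitting and sharpens triphosphates, although ppGpp quantification stays unreliable. The ideal spacing is unknown, so begin at 20–25 injections.
6. Run mostly water before and after washing, as EDTA can precipitate in acetonitrile.
7. Keep the column while GTP remains well resolved, and give the model C18 values for GTP and anion-exchange values for ppGpp.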